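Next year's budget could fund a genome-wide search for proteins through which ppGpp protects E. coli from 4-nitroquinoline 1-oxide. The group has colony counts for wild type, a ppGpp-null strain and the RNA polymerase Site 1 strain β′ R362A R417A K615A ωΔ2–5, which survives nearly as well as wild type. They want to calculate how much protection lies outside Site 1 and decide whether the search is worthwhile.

At one dose, let W, M and N be log survival for wild type, mutant and null. Total protection is W − N. In a simple additive model, Site 1 supplies a share s, and the mutation destroys a fraction d of its function. Then (W − M)/(W − N) = s × d.

The apparent outside share is therefore 1 − s × d, which is correct only when d = 1. Any surviving Site 1 activity gets credited to undiscovered proteins.

Their allele cannot justify that assumption. Designed at low resolution, it leaves guanine recognition largely in place. They should remove that recognition with β′ K615A I619A D622A Q623A, retaining ω. Next, they should verify lost binding by titrating elongation complexes against 0.1 µM radiolabeled ppGpp in a nitrocellulose spot assay, alongside wild type. After checking that the allele adds no sensitivity to ppGpp-null cells, they can recalculate across doses.

Expect most of the apparent outside share to disappear. Only what remains can justify the search.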